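Can a drug erase the evidence while leaving the condition? Bafilomycin, which inhibits lysosomes, nearly abolishes a standard stain for senescence in cells that otherwise still appear senescent. The stain needs a lysosomal enzyme, which the drug probably disrupts. Any assay that borrows a cell's machinery can read low when treatment breaks that machinery.

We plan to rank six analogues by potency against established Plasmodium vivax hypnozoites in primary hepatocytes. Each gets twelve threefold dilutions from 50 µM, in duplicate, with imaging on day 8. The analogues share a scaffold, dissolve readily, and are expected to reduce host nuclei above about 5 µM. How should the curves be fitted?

The borrowed machinery here appears to be the hepatocyte's means of clearing damaged parasites, and toxic doses take bafilomycin's place. Counts often rise again in the top wells. A sigmoid forced through them can understate maximum inhibition and distort the ranking.

Unlike the stain, this readout can be kept, by relying on lower doses. For each analogue, determine the concentration causing 20% nuclei loss. Exclude points showing both toxicity and rebound from the fit, but leave them on the plot. In this case, examine 50, 16.7 and 5.6 µM first. Rank only analogues that inhibit reproducibly without nuclei loss. Any relative previously dismissed on one toxic 10 µM well also deserves dilution, even if its parasite count never fell.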